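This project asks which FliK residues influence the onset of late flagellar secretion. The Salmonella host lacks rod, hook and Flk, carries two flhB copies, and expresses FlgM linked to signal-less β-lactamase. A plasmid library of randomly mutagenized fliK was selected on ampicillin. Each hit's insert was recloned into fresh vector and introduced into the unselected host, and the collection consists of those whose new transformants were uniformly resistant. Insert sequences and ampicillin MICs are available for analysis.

The analysis will attribute resistance to the fliK inserts and map their substitutions directly.

That attribution would be unsafe for spontaneous survivors of this host. With recessive flhB mutations masked, such survivors often carry chromosomal changes, either secY (prl) alleles that route the reporter through Sec or partial defects in the FliP, FliQ and FliR pore. Here, however, every insert conferred resistance after transfer into fresh vector and cells that had never been selected. Chromosomal mutations from the original colonies were left behind, so no search of secY or the pore genes is needed.

1. We will align each insert to wild-type fliK and record missense, nonsense and frameshift changes. Ambiguous reads will be repeated.
2. Identical inserts from the same library pool will count once, since they may be siblings.
3. We will summarize each allele by its median MIC across three independent transformants, collecting further measurements where needed. The same host carrying wild-type fliK on the vector will be the reference, and empty vector will provide the baseline.
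4. Effect size will be calculated as log2(allele MIC / reference MIC). A difference of a single twofold dilution will be treated as provisional, because it lies within ordinary assay variation.
5. For inserts with several changes, we will construct each change alone before assigning the effect to a residue. If none suffices, we will report the combination.
6. We will compare FliK abundance by immunoblot under the same induction conditions, and flag alleles whose effect might reflect protein level.
7. Confirmed changes will be plotted along the protein, distinguishing the amino-terminal ruler region from the carboxy-terminal domain that acts on FlhB.

The report will list each allele with its effect size and number of independent origins. Residues without hits will not be called unimportant, because random mutagenesis samples substitutions unevenly.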